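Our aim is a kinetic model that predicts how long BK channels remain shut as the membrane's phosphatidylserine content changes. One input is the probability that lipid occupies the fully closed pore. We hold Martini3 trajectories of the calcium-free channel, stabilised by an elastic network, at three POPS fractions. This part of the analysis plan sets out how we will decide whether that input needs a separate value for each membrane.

Existing trajectories may describe a wet intermediate, because the network may prevent the dewetting seen atomistically. Drying can sharply increase occupancy and erase its dependence on composition.

At every POPS fraction, we will pair a hydrated run with an otherwise identical one whose cavity is emptied and kept dry by a water-only repulsive sphere of radius 1.1 nm. Both will have weak backbone restraints, replicas and water counts.

The closed-state input will depend on POPS only if dry occupancy does. That state assignment is provisional, and forced drying cannot supply the dewetting rate.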